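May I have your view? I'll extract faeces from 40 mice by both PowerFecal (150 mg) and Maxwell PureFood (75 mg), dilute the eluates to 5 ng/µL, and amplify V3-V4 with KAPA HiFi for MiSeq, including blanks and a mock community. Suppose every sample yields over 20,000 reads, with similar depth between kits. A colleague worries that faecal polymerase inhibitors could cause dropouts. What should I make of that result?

I'd take that as good evidence that inhibitors caused no sample dropouts with either kit. Faeces do contain bile salts and complex polysaccharides that can inhibit PCR, so what would I expect if enough had come through? There would be failed or weak libraries, probably concentrated in one extraction method. You have all eighty above 20,000 reads, with neither kit falling behind.

That makes sense chemically. Both kits are built to clean up difficult material, and dilution to 5 ng/µL, followed by dilution into the reaction, lowers any carryover further. Could pooling be hiding something? Normalising libraries evens out depth, so similar counts don't prove identical amplification efficiency, but it can't turn a failed reaction into a proper faecal library. A modest general slowing of the polymerase would mainly reduce yield, and you have enough.

With clean blanks and a sensible mock community, I wouldn't add a cleanup or an inhibition assay. Go ahead and compare composition and diversity between kits, paired by mouse.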